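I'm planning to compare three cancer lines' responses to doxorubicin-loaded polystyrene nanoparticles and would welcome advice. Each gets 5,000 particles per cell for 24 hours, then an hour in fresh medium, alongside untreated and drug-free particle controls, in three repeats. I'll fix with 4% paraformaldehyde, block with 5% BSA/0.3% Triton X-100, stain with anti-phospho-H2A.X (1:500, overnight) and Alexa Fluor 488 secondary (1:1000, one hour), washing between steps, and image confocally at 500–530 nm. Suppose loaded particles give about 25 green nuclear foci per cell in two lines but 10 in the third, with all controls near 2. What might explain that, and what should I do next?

Let's start with what we are counting. Phospho-H2A.X foci mark DNA damage signalling, and subtracting the controls gives us about 23 induced foci in two lines against 8 in the third.

Could doxorubicin's own fluorescence fool us? It is excited at 488 nm, and drug-free particles would not control for it. However, it emits mainly above 550 nm, and its nuclear signal is generally diffuse, so it is unlikely to create these foci at 500–530 nm. Could heavy damage merge foci and lower our count? That would give bright, confluent nuclear staining, which we would readily see in the images.

So we can read this as a real, roughly threefold weaker damage response in the third line. Equal particles offered need not mean equal drug delivered, making lower uptake the first explanation to test. Slower release, greater efflux, less topoisomerase II, slower cycling, faster repair or weaker signalling could also contribute.

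Next, we should measure particle uptake in each line by flow cytometry, confirm internalisation by confocal imaging, and repeat the foci assay with free doxorubicin. Low uptake with a normal free-drug response points to delivery, while normal uptake with a normal free-drug response points to release. A weak response to both forms sends us to efflux, target levels and repair.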